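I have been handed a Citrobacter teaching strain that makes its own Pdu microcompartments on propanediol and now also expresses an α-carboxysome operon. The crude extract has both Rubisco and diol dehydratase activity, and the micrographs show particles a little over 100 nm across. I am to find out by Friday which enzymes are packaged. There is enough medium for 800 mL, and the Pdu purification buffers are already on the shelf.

Could one Pdu preparation answer this? Suppose it had no Rubisco. I couldn't tell whether the enzyme was free or sitting in particles I had failed to collect. Matching diameters don't guarantee co-purification, and each standard procedure can return its own cargo with none of the other detectable.

So I need two 400 mL portions, separated while the cells are whole. One gets the usual B-PER II lysis, clarification and 20,000 × g pelleting. The other gets the full carboxysome treatment, from sonication in TEMB buffer to the sucrose gradient. I won't merge the recipes, since nobody knows what makes them selective.

That gives me four measurements: Rubisco and dehydratase in each product. I'll add electron microscopy and blots for both shell families, remembering that shells can mix while cargoes stay mostly apart. Every discarded fraction goes on ice in case an activity disappears.

The evidence comes from just one other host, so single-operon controls must take both routes too. Whether any particle holds both enzymes will need two-colour imaging of cells.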